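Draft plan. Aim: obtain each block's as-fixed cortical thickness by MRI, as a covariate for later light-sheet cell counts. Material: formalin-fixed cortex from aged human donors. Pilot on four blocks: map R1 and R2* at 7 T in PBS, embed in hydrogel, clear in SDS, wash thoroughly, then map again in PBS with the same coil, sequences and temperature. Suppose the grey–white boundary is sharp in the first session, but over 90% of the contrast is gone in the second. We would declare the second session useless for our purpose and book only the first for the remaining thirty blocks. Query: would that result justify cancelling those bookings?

What does SDS do besides making the block transparent? It strips lipids, including those of myelin, which drive much of the grey and white difference in R1 and R2*. Long washing may remove some iron too. So I would expect the contrast to collapse. Could a technical fault mimic that? It seems unlikely with the coil, sequences, buffer and temperature matched, and the detergent washed out.

Does the hydrogel merely hold things in place? No, it also takes up water, and cleared tissue can swell unevenly. Even a sharp boundary in the second session would give the thickness of processed cortex. The as-fixed value comes from the first.

Could the remaining contrast still be useful? Aged cortex may retain iron deposits that show in R2*. That might interest someone studying iron, but it adds nothing to this covariate. Would I need the second scan to correct cell densities for swelling? Probably not. I could compare the first scan with the light-sheet outline. That is the better comparison anyway, since the mounting medium can change the block's size again.

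Are four blocks enough? Donors will differ in fixation time and pathology. But better contrast in a later cleared block would still not give its original thickness.

I am confident the result would justify cancelling. Drop the second session for the remaining thirty blocks and keep the first.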